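When does counting more objects fail to improve an estimate? Consider bone grafts grown from cells implanted in gel. Round gaps in their sections look like fat cells, but can lack fat altogether and are probably remnants of gel. Only staining for fat markers establishes which they are.

Likewise, beads along axons in cat visual cortex are often tallied as synapses. Between terminal clusters, many form no synapse, as electron microscopy of their contents reveals. In each case a shape admits two kinds of object, and a larger sample merely makes the overcount more precise.

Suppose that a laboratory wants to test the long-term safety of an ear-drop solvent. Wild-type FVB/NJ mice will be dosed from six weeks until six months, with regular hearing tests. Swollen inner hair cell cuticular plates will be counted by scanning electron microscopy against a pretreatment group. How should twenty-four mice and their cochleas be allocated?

A bulging plate, like a gap or a bead, is being identified without seeing inside it. The second kind of object here is the normal older plate. In this strain it can enlarge and gain a small knob by about four months, even in mice that hear well. The observation rests on one colony and has no known cause, but extra treated animals could simply strengthen a false finding of toxicity.

There is no established correction factor, so animals must go to concurrent controls. One reasonable division is four at baseline, ten treated and ten given saline until six months. Scan one cochlea per mouse at a matched position, setting criteria from the saline group. Reserve the other for radial sections and transmission electron microscopy, where a continuous, dense plate supports normality and a broken or displaced one supports injury.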